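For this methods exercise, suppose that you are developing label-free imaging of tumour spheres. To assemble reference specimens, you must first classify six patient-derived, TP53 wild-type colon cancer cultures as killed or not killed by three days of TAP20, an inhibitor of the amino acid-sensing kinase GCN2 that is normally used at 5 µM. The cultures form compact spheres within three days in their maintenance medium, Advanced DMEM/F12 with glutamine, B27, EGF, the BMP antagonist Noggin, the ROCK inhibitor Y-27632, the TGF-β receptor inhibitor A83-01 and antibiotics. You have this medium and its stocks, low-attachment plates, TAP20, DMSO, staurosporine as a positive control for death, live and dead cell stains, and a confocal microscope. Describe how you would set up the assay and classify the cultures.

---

It is tempting just to add TAP20 to the spheres as they grow, but let's think about what that medium was designed for. It keeps fragile patient cells alive, and we now want to ask whether they die.

Y-27632 is included precisely to suppress death after dissociation, and it also blocks apoptotic blebbing, which could matter for your label-free images. A83-01 blocks TGF-β signalling, which can promote arrest and apoptosis. I don't know that killing by TAP20 uses either pathway, and labs disagree about when blocking GCN2 kills cells, but there is a real risk of labelling a sensitive culture as resistant. Staurosporine wouldn't warn us, since it can overwhelm protection that would defeat a milder drug. Once spheres are compact, these additives are probably dispensable, and we have the stocks to leave them out.

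Could the abundant amino acids leave GCN2 idle? Possibly, but compact spheres can develop nutrient gradients, and some tumour cells rely on GCN2 even when fed. Starving them would change the question, so I'd keep the nutrients. Could wild-type p53 produce arrest instead of death? Yes, but that only misleads us if we score size, and we have a death stain. I'd also keep EGF, B27 and Noggin, since stripping out growth support could make the controls sick.

So I'd form spheres for three days in maintenance medium, wash them, and transfer them to medium without Y-27632 and A83-01. Replicate wells would receive 5 µM TAP20 or matched DMSO for three days, with staurosporine as the positive control. I'd keep one DMSO group in complete medium to see whether withdrawal itself does harm. Then we'd stain in the wells, retaining shed cells, and measure the dead fraction in confocal stacks to a consistent depth, over three independent runs.

I'd call a culture killed if death reproducibly exceeds its matched DMSO value by a preset margin, say twenty percentage points, and not killed otherwise, even if its spheres are smaller. With healthy solvent controls and clear staurosporine killing, I'd be reasonably confident using those labels, obtained without the two inhibitors, for your reference specimens.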